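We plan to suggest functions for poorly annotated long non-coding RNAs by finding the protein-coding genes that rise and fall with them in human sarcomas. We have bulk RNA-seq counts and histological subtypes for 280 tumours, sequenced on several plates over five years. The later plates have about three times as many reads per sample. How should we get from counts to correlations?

Suppose a gene's count follows a × L^b, where L is total reads. Dividing by L leaves a × L^(b−1), which is constant only if b = 1. Many genes in tumours are not proportional, so scaling leaves or creates trends. Cohorts pooled like yours then show false correlations and lose real ones, even with clean PCA plots.

Correction must therefore be gene-specific. Average each subtype's log counts within plates. Differences between these pseudo-replicates across plates mainly reflect unwanted variation, which RUV-III estimates using control genes and subtracts from each gene. Correlate those corrected values.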